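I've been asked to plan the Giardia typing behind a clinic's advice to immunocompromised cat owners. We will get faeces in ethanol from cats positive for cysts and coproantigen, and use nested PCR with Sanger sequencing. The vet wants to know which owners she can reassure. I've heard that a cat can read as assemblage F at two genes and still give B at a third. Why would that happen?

It does happen: tidy F traces at 18S and β-giardin can come from the very sample that gives B at glutamate dehydrogenase (GDH). The likeliest reason is that each assay amplifies some assemblages more readily than others, though with so little template, luck in which molecules get copied could also contribute. Such a cat might hold two parasite populations, or a recombinant one. For the vet, what matters is that two F results cannot clear it.

So here is what I need to do.

First I'll run 18S, choosing a fragment that includes the 5′ positions distinguishing F. About nine in ten of these samples should amplify, but 18S can overlook roughly half the B that the full panel finds.

Then every sample gets β-giardin and GDH, however settled it looks. This is the step I mustn't economise on. GDH will give sequence from only around a fifth of cats, but it picks up B that I would otherwise never see.

For scoring, a reasonable choice is to list each assemblage seen at any locus. Where loci conflict, I'll repeat the reactions beside blanks to look for contamination.

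Before anyone leans on a negative, I'll test each assay in replicate on pure B DNA and on B mixed with F, at several ratios and dilutions in faecal extract, again with blanks. Dependable recovery lets me say "no B detected" down to the ratio tested. If B drops out consistently I'll try a different assay, and if it drops out erratically I'll try more replicates. Until that is resolved, zoonotic status stays undetermined.

Each report will name the loci that gave sequence, since a failed reaction tells me nothing and even F at GDH cannot exclude B. I'll tell the vet to flag any A or B as potentially zoonotic, and to keep hygiene precautions in place for all these owners.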